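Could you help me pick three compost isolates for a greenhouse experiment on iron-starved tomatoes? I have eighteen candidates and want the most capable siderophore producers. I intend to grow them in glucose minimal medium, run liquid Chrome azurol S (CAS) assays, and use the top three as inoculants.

Strains differ in which carbon source brings out their siderophore production, so glucose alone could hide your best candidate. Grow washed cells separately on 20 mM glucose and 30 mM succinate, plus another substrate if practical, without added iron. Keep phosphate near 70 mM, because cutting it can cost one rhodococcus up to two-thirds of its yield. On days 3, 5 and 9, dilute supernatants and medium blanks fivefold in water and assay against desferrioxamine B standards in equally diluted medium. Rank each isolate by its best titer, and take the top three to the greenhouse.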